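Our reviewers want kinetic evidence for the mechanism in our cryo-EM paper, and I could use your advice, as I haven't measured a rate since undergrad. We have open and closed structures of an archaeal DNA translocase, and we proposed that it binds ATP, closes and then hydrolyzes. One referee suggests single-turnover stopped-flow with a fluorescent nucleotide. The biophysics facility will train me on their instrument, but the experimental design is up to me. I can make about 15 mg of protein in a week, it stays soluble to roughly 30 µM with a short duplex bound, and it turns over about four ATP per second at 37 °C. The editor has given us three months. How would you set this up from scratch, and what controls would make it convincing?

I would pair mantATP stopped-flow with a direct cleavage measurement, aiming to show a step between binding and hydrolysis. First check that mantATP turnover is within about threefold of ATP's. Also measure mantADP binding to protein-DNA. You want a Kd well below your 15 µM maximum after mixing, because the fluorescence drop on product release can cancel a small rise from closure. If binding is weak, test another label, such as deac-aminoATP, and its diphosphate.

At 37 °C, mix protein-DNA at 2.5 to 15 µM with 0.5 µM mantATP (final concentrations, as mixing halves them), with 5 mM magnesium and saturating duplex. Excite at 355 nm, collect above 400 nm, and average five shots, recording logarithmically for five seconds. Six concentrations need roughly 10 mg of a 100 kDa protein.

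Look for a fast phase whose rate rises linearly with protein, indicating binding, and a slower one that levels off. Then measure cleavage under identical conditions by quench-flow and HPLC. Book that now, since hand quenching is too slow.

Essential controls are nucleotide alone, competition with 1 mM ATP, and a Walker B glutamate-to-glutamine mutant. If closure limits cleavage, their rates will match, so establish the order with the mutant or mantATPγS, confirming negligible hydrolysis during the trace. A second phase that survives without cleavage supports a change before hydrolysis. MantAMPPNP is a less faithful substitute.

Mant may miss closure and cannot identify it alone, so order a construct for FRET across the cleft alongside the mutant. It also lets you use ordinary ATP. Allow a month for proteins and pilots, one for measurements, and one for repeats and writing.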